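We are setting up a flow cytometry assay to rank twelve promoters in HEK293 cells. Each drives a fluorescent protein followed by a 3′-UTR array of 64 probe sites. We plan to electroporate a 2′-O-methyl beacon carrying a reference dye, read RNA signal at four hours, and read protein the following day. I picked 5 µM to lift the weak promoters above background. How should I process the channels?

Settle the concentration before processing anything. At several micromolar, these probes can push up the very mRNA and protein you are ranking, possibly by stabilizing the transcript. Detection generally saturates at a lower dose, so the excess may buy you only bias.

Load a strong and a weak construct with 0.05 to 5 µM, including cells pulsed without beacon. At 4 and 24 hours, compare RNA by quantitative RT-PCR and protein by cytometry with that control. Your line and shorter array may have their own threshold.

Separately, fix aliquots at 5 hours for single-molecule FISH against the coding sequence. Find beacon and FISH spots independently in three dimensions, and express matches as a fraction of each total. Good agreement establishes detection only, because both labels see any added RNA. Keep the smallest dose at which matched/FISH has plateaued and expression equals the control, trying 0.4-0.8 µM first.

For the cytometer data, subtract autofluorescence and calculate signal = reporter − (reference × R). R is the reporter-dye-to-reference ratio of unbound beacon under matching conditions. This is semiquantitative, so verify it against spot counts.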